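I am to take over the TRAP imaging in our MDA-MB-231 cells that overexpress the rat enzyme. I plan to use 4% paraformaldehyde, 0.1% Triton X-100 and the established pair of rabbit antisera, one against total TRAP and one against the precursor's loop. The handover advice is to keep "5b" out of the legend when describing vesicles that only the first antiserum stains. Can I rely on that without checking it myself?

Yes, I can. With these antisera and this preparation, MDA-MB-231 cells show vesicles positive for total TRAP and negative for the loop even when a blot detects no cleaved 5b. That pattern therefore can't identify 5b, and withholding the name needs no further experiment.

Naming the isoform is what would need a check. I would have to stain cells containing precursor but no detectable 5b with each antiserum, alongside mine, and get bright staining without the discrepancy. Since I have no such result, I'll write "vesicles stained by the total-TRAP antiserum" and leave the isoform unassigned.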